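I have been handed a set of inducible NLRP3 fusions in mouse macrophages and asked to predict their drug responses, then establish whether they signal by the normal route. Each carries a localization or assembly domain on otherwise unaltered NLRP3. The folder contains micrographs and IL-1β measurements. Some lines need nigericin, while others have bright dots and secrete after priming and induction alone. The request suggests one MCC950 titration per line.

What catches my eye is that some lines combine dots with trigger-free secretion. MCC950 holds the NACHT domain closed, and scaffold-driven clustering seems to loosen that state. Those lines could stay near 100% of vehicle even if the drug arrives before the protein. With MCC950 alone, I could mistake that for a NACHT bypass.

I'll first sort the lines by repeating the imaging and IL-1β assay after priming and induction, with and without nigericin. Tethered constructs that still need the trigger should be sensitive. I'll mark the punctate, spontaneously active ones as probably resistant.

The most useful addition is a set of inhibitors that work differently. Beside 0.1–10 µM MCC950, I'll run two covalent compounds, oridonin at 0.5–2.5 µM and RRx-001 at 0.1–0.5 µM. I'll include CY-09, reported to target the ATP site, at 1.5–6 µM, and the deubiquitinase inhibitor G5, which acts indirectly, at 0.3–1.25 µM. Everything goes in 30 minutes ahead of LPS and inducer. About 11 hours later I'll take supernatants and compute 100 × treated/vehicle for each line.

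What would make a flat curve believable? MCC950 must inhibit nigericin-stimulated wild type, and also R258W, which is trigger-free yet sensitive. I need a trimerized pyrin domain too. It recruits ASC without NACHT, so any dose that suppresses it is affecting priming, survival or later steps, and I'll exclude that dose. Finally, I'll make Walker A versions of the fusions to remove ATP binding.

An MCC950-resistant line that yields to the other drugs and needs ATP binding still uses NACHT. If it ignores every drug and the mutation, I'll suspect that the tag merely gathers pyrin domains.

The precedent is narrow, and both loosening and lost binding are inferred from pharmacology. I'll let these controls decide each case and claim nothing about human or endogenous protein.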